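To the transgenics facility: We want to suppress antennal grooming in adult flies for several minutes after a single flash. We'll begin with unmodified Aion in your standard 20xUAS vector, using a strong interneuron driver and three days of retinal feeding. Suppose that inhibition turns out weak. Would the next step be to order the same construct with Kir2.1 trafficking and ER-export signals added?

Reply: That order would improve delivery while leaving production at full strength. An expression level that cells tolerate with a poorly delivered protein may become excessive once more of it reaches the membrane. Resting leak or sheer protein load might then alter their activity all the time.

Aion with those signals at 20xUAS disturbs larval behavior before activation when expressed in nociceptive interneurons. We can only suspect the same in adult grooming neurons, but if your flies groomed less to begin with, the light effect would shrink and the neurons would seem less important than they are.

Confirm that retinal and light are adequate, and then order the enhanced Aion in 5xUAS pUAST-attB, a level sufficient in those larvae. If you can use continuous light, another option is KCR1, which can tolerate the same signals and should be tried in its validated 20xUAS lines. Either way, score unlit, retinal-fed flies beside driver-only and effector-only controls. If grooming is abnormal, shield them from stray light, reset Aion at 595 nm and repeat. If that doesn't restore it, move to weaker expression.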